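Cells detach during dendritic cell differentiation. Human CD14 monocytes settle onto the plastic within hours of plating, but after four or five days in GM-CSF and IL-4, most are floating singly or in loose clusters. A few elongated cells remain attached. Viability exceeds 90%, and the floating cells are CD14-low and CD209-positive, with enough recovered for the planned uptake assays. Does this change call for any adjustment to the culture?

No adjustment is needed. Monocytes normally detach as they become immature dendritic cells in GM-CSF and IL-4, and floating CD14-low, CD209-positive cells with viability above 90% are the expected result. The few elongated cells are probably more macrophage-like and can be left behind.

The cells can go into the uptake assays on day five or six:

1. Collect the medium and rinse gently to recover loosely attached cells, without scraping. If feeding first, spin down any removed medium and return the cells.
2. Centrifuge at about 300 g for five to ten minutes and resuspend gently, since rough handling can trigger maturation and reduce uptake.
3. Measure uptake before adding any maturation stimulus, with a matched control on ice to estimate surface binding.

Keeping the harvest day consistent will make donors easier to compare.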